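Can people stop aiming just because they are told to? I have been reading about reaching with a rotated cursor, where occasional "don't aim" trials are meant to isolate unconscious learning. Some aiming probably persists, so when people aim more, on a second exposure, their unconscious learning falsely appears to improve.

The chloride channel CLC-0 poses a similar problem. Its Y512A mutant supposedly holds one of two gates open, leaving the other to be studied alone. Yet the disabled gate still shuts, and its neighbour gets the blame. In both cases, something merely reduced is counted as absent.

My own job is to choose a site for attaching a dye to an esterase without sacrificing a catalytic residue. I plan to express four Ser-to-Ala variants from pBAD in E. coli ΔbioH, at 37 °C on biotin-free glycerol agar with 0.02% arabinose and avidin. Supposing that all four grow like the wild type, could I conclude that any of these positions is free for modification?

I would be trusting a substitution to silence an activity completely, and any remainder would be misread. A damaged enzyme corresponds to the gate that still shuts, and induction to the heavier aiming that makes a small leak count. Growth adds a magnifier of its own, since a cell needs only a few hundred biotin molecules. I could end up putting my dye on the nucleophile.

So I could not clear any position, because even a catalytic Ser-to-Ala mutant can complement when induced. I will score on biotin-free M9 with 0.2% glycerol, 0.1 U/mL avidin and no arabinose, provided that the wild type grows well there and the empty vector fails. Induced plates will run alongside, with biotin-supplemented ones for viability. Variants that match the wild type uninduced stay on my list. Growth only with arabinose is consistent with loss of the nucleophile, and I will leave that serine alone.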